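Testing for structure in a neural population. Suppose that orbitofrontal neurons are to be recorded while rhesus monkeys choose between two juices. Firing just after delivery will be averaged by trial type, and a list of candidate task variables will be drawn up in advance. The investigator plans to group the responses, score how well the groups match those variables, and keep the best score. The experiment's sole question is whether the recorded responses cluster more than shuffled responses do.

Compare the peak adjusted mutual information (AMI) of the recordings with the peaks from shuffled data.

The peak needs more care when it is used to say how many variables are encoded. In this kind of recording, with two-cluster solutions excluded, it selects about half as many as regression, and different ones, although the comparison is not like-for-like and the true count is unknown. A claim about the count would call for simulations with known variables. Here the only question is whether clustering exceeds that of shuffled responses, and the answer does not depend on how many variables are encoded.

1. Average each task-related response by trial type within the window. Pool sessions with identical trial types and similar relative values, splitting bimodal groups and removing outliers.
2. Centre responses and candidate variables and scale them to unit length. If encoding can have either sign, add each response's mirror image.
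3. Run spherical k-means across cluster counts to obtain partitions U.
4. For each candidate subset, assign responses to the nearest signed variable by cosine similarity, obtaining V.
5. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] is its chance expectation and H is entropy. Average across pools, weighting by size.
6. Take the maximum over cluster counts and subsets. If you mirrored, exclude two-cluster solutions, whose peaks are likely an artefact of mirroring.
7. Shuffle the original rates across responses within each pool and trial type, and repeat steps 2 to 6 many times. Searching the same grid gives every shuffle the same opportunity to score highly.
8. Compare real and shuffled silhouettes too, and jackknife over pools to assess stability.

If the real peak exceeds nearly all the shuffled peaks and the silhouettes agree, conclude that the responses cluster more than shuffled ones do.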